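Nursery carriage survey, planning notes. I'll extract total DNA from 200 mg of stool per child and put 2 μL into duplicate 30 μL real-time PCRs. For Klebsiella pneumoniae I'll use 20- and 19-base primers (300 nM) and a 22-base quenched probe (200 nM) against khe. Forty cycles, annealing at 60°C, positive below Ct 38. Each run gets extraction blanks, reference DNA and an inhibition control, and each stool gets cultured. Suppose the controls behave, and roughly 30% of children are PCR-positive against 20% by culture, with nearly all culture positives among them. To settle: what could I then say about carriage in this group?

I'm starting from what an assay like this is usually validated on, which is pure cultures with plentiful, clean DNA from one organism. Stool offers inhibitors, sometimes very little target, and many related bacteria. My inhibition control covers the first if it is run in each extract, and recovering nearly all the culture positives suggests that extraction works.

Could relatives explain the extra positives? Young children often carry other Klebsiella, and reference DNA can't show that my assay ignores them. To explain the whole gap, cross-reaction would have to affect about one in eight culture-negative children. With two primers and a probe all needing to bind at 60°C, that seems unlikely for more distant relatives, though I'd check the sequences against the K. oxytoca group. K. variicola and K. quasipneumoniae may well amplify, but routine culture often groups them with K. pneumoniae too. That mainly affects the name I report.

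Then there is abundance. If I elute in 100 μL, each reaction represents about 4 mg of stool, giving a detection limit of very roughly a thousand to ten thousand cells per gram after losses. PCR can therefore find a minority population that is overgrown or overlooked on a plate, which readily explains a ten-point gap. It also detects dead cells, but swallowed dead Klebsiella seems an unlikely source for so many children. I'd expect the PCR-only samples to have later Cts, and would confirm some by enrichment culture or a second target.

So I could say that roughly 30% of these children had detectable faecal carriage of the K. pneumoniae species complex when sampled, with viable organisms recovered from about 20%. The difference most likely reflects low-density carriage missed by culture. The lightest carriers could escape both methods, and one stool per child wouldn't establish persistence or transmission within the nursery.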